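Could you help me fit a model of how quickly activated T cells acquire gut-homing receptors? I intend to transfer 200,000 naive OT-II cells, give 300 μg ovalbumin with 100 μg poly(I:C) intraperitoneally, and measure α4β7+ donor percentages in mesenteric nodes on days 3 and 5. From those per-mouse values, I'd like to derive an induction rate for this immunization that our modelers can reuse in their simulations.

Your early percentages will be generated by cell dose as well as immunization. Transferring 200,000 cells lifts the day 3 α4β7+ fraction above that seen with 5,000, while day 5 values are similar, so your fitted rate would carry your transfer size into every simulation.

Add identically immunized 5,000-cell recipients and harvest their nodes on the same days. Report the day 3 difference, high dose minus low, with its confidence interval. Then fit each dose separately and give the modelers both rates, each labeled with its transfer size.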